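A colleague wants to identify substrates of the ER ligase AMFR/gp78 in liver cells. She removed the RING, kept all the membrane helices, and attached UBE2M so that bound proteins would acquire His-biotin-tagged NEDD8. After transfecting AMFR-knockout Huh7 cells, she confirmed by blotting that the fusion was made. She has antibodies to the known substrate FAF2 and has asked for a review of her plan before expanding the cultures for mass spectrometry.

Most people would start with this construct, since it ought to preserve localization and substrate contacts. For AMFR, however, the RING deletion can be expressed while labeling almost nothing. The easily dismissed cytosolic CUE domain supports labeling, even of membrane-anchored FAF2. Her blot says nothing about transfer, so she should postpone the expansion.

First, she should make two more RING-free UBE2M fusions, one with the ubiquitin-binding CUE domain alone and one running from CUE through the E2-binding G2BR region. Her existing construct stays as the comparison. If she can clone only one, it should be CUE through G2BR.

Next, she should express each with tagged NEDD8 in the knockout cells, using unfused AMFR as the baseline. She should blot for the fusion and for total NEDD8 conjugates, then test for modified FAF2. Only constructs that pass both activity tests go forward, however natural the others look. This choice matters more than anything downstream.

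She should then screen two active fusions if possible, using nickel followed by streptavidin purification before mass spectrometry. Fragment boundaries can alter yield considerably, and a longer list need not be more specific. AMFR, FAF2 and BAG6 are useful landmarks among the hits. Because CUE might capture proteins ubiquitinated by other ligases, unfused UBE2M and a binding-defective fragment are sensible controls.

Finally, she should validate candidates with intact AMFR through endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after changing AMFR levels.

The preference for short fragments rests on qualitative evidence, which her pilot will check in her own cells. They may give UBE2M better access to substrates or its E1, but that is unproven. Their false-positive rate is unknown, and they may miss substrates recognized inside the bilayer.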